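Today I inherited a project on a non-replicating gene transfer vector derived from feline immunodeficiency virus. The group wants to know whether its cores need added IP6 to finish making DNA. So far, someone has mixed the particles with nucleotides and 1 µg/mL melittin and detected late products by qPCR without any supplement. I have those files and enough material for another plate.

The signal appears once melittin lets nucleotides inside, which may happen while membrane still shelters the core. I therefore cannot call this vector IP6-independent yet. HIV-1 can finish DNA unsupplemented below roughly 2.5 µg/mL at 50 nM capsid protein, although evidence is sparse and may not transfer. I will try 10 µg/mL within a 1–20 series, pairing every dose with and without 40 µM IP6. If only unsupplemented late DNA falls, I will work where the fold difference plateaus and supplemented yield holds up.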